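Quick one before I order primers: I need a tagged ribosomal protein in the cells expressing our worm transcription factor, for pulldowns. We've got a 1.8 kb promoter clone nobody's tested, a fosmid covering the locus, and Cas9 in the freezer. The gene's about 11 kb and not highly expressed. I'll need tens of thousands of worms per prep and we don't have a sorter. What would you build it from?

I'd use Cas9 to insert SL2 followed by your tagged ribosomal protein just after the transcription factor's stop codon. That captures regulatory elements a 1.8 kb promoter could easily miss in an 11 kb gene, and every animal in a homozygous culture carries it, so you need no sorting.

- Use the gpd-2/gpd-3 intergenic region for SL2 splicing, followed by an established subunit such as RPL-22 with 3xHA.
- Choose a guide cutting within about 10 bp of the stop, and destroy its site in the donor.
- Order donor primers with 35 to 50 base homology arms, plus flanking genotyping primers.
- Inject Cas9 RNP with about 25 ng/µL melted and cooled donor and a roller marker, then sequence the insertion and check that homozygotes look normal.

The main risk is low yield, because a weakly expressed tagged subunit competes with the abundant native one. Before scaling up, do a pilot pulldown beside untagged worms and test enrichment of known transcripts by qPCR.

If yield is too low, recombineer the same cassette into the fosmid and integrate the array, which buys copy number but needs outcrossing. I'd use the 1.8 kb clone only if a GFP test shows the right cells, and integrate that too.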